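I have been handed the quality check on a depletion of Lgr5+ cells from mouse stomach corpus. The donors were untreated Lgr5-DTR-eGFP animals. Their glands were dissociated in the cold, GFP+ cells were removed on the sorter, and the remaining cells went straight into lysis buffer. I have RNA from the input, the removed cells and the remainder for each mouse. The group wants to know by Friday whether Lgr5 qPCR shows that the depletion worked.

My first question is whether the remaining cells could have raised their Lgr5 expression. That is the worry after three daily diphtheria toxin doses in this strain. Chief cells die, stromal Rspo3 increases, and surviving gland and isthmus cells apparently make enough Lgr5 to hide the loss entirely. For such mice I would count cells stained for gastric intrinsic factor. The evidence is slim and labs disagree, so I would check those counts against Lgr5 in any dosed cohort.

These donors were untreated, though. The cells were separated physically after cold dissociation and lysed at once. They never spent days in an injured stomach, so that response had no opportunity to develop. Ordinary qPCR answers the question.

My plan is as follows.

1. I will check RNA quality and reverse transcribe equal amounts from all three fractions.
2. I will run Lgr5 and stable reference genes in technical replicates, including controls without template and without reverse transcriptase.
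3. I will confirm that amplification efficiencies are close to 100% and that input Lgr5 is far enough above the quantification limit for a drop to be measurable.
4. For each fraction, I will subtract the reference Ct from the Lgr5 Ct. Subtracting the same mouse's input ΔCt then gives ΔΔCt, and relative expression is 2^−ΔΔCt.
5. I will look for enrichment in the GFP+ fraction and a clear reduction in the remainder, treating each mouse as one replicate.

If I see both, I will report successful depletion, with its size stated as a reduction in transcript. If the remainder still matches the input, I will take that at face value as incomplete removal of Lgr5-expressing cells and go back to the sort gates.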